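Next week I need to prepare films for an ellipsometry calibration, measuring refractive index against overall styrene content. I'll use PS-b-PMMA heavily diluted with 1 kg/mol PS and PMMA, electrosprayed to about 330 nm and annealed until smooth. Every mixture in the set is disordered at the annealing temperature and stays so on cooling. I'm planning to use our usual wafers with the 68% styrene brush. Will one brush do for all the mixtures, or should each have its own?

I'll use the usual brush for all of them. The time to question a brush chosen from neat copolymer rules is when a blend with lots of very short homopolymer forms cylinders or lamellae whose direction matters. Thick electrosprayed PS-b-PMMA films can then adopt an orientation that those rules don't predict, and I would want a cross section before committing.

These mixtures are disordered, both in the oven and when I measure them. They have no ordered domains with an axis to orient, so adjusting the brush for orientation would accomplish nothing. Keeping one brush also gives me the same underlying layers in every optical model, which helps the calibration.

My effort belongs in the ordinary ellipsometry work. I'll measure the oxide and brush before coating, weigh the components carefully, and check that the annealed films are smooth and continuous. Then I'll collect data at several angles, fit thickness and index, and repeat at a few spots per film. I'll reserve one batch of the 68% styrene wafers and spray the set as planned.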